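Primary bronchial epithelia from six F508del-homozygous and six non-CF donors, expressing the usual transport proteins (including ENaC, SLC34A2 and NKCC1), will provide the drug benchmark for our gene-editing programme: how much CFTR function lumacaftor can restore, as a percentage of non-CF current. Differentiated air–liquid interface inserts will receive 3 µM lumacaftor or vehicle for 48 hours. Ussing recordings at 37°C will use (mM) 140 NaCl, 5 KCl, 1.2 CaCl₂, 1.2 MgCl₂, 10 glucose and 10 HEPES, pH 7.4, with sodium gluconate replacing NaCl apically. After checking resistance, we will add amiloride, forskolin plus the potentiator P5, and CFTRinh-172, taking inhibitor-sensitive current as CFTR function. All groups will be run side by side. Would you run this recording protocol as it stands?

If this measures what lumacaftor can restore, the treated-to-non-CF current ratio should reflect rescued channels working as they would in tissue. So what else could set that ratio? Leak under the chloride gradient is largely handled by the resistance check and inhibitor subtraction, and amiloride removes ENaC. P5 makes this potentiated rescue, but the vehicle group gets it too. Without bicarbonate we're measuring chloride transport, which is reasonable, and NKCC1 has the sodium, potassium and chloride it needs.

SLC34A2, though, has nothing to carry. It's an apical sodium–phosphate cotransporter, and although sodium gluconate preserves its sodium supply, neither bath contains phosphate. These cells have phosphate in culture and in the body, so we'd be switching off a normal uptake pathway just as we start recording.

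Would that matter in under an hour? Internal stores might sustain ATP, but the transport itself stops immediately, and it can affect membrane voltage, cell sodium and pH as well as phosphate supply. CFTR depends on phosphorylation and ATP for gating, so I can't dismiss an effect.

Running everything side by side would cancel it if all groups lost the same fraction of current. But rescued F508del channels are scarce, unstable and poor at gating, whereas non-CF current may be limited partly by chloride supply. They could well respond differently. A modest percentage could then mean either modest correction or better correction measured in an unfavourable bath, with normal resistance and clean inhibition in both cases. That's an unmeasured risk, but an understated drug benchmark would flatter every editing result compared with it.

So I wouldn't run it quite as written. I'd add about 1.2 mM phosphate to both baths for all groups, keeping pH at 7.4, and in the first runs record sister inserts without phosphate to see whether the percentage depends on it.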